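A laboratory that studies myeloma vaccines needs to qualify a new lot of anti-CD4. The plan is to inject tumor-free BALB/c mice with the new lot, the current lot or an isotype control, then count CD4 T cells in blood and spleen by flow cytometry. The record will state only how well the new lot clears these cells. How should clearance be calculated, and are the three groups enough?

The injected antibody and the staining antibody both bind CD4. A surviving cell coated with the first can be invisible to the second, so stain with a non-competing clone. The count then reflects the cells that remain.

Let N be the mean absolute count of CD3-positive, CD4-positive cells in a given tissue of isotype-treated mice. If a lot removes a fraction f, the count left is D = N(1 − f). Rearranging gives f = 1 − D/N.

Tumor size would be harder to work backward from, because it can contain two opposing terms: growth gained when protective cells disappear, and growth lost if the antibody also restrains the tumor. Anti-CD4 appears to exert such restraint on bone marrow-homing MOPC315 myeloma in vaccinated BALB/c mice. One difference in size cannot determine both terms, which is why a protection study should also compare antibody with isotype in unvaccinated, challenged animals.

These mice carry no tumor, and the record makes no claim about protection. Cell loss is the quantity wanted, and it is counted directly. Keep the three groups, calculate f for each lot in each tissue, and judge the new lot against the current one.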